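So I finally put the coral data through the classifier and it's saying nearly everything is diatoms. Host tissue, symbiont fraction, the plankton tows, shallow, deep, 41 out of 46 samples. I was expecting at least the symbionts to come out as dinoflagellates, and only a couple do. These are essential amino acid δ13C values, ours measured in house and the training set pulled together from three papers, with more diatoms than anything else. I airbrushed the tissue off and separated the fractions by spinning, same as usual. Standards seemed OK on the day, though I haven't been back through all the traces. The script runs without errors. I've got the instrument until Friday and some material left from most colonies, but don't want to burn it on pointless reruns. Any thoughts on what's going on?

My best bet is a mismatch between your values and the training set, since such different samples all land in one class. Hold off on reruns and check these in order.

1. Check the preprocessing. Use the same amino acids in the same order, and centre every sample and reference on its own mean. Otherwise baseline differences can drive the classification.

2. Look for laboratory offsets. Confirm that all four datasets were corrected for derivative carbon, then plot centred values by amino acid and study. Consistent displacement on particular amino acids suggests a calibration difference that centring cannot remove.

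3. Check coverage. LDA assigns a class even when nothing fits, so see whether your samples actually fall within the diatom cloud. Add Symbiodiniaceae if missing, since free-living dinoflagellates may represent them poorly.

4. Set equal priors, because the defaults often favour the largest group. Validate by leaving out one paper at a time, where the groups allow.

Before Friday, inspect a few traces for small or merged peaks, and rerun only if they look poor or you suspect an offset. The most useful run would be material also measured by a source lab, or a known diatom culture alongside three or four clean symbiont fractions.

If the libraries remain incompatible, use your own symbionts and plankton as sources for the hosts, provided they separate.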